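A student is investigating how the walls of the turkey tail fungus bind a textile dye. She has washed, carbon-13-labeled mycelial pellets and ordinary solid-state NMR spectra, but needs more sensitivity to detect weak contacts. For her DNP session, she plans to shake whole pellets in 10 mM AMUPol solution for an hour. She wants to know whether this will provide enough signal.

**Would shaking, even overnight, ensure enhancement?** No. Intact mycelium can remain unenhanced however long it is mixed, probably because the radical cannot get close to the packed wall polymers.

**What should she do instead?** She should grind about 5 mg in 50 µL of the solution for 10–15 minutes. Gains of roughly 30-fold are possible, cutting averaging time about 900-fold.

**How will she know it worked?** Support for other species is sparse, so she should measure her own microwave on/off ratio at the wall's 99–105 ppm peaks and regrind if only the solvent is enhanced.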